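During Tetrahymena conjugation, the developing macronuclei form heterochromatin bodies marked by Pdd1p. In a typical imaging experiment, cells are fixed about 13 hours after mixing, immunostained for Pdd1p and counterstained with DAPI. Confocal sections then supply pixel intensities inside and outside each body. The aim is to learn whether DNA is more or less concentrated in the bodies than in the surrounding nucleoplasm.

Each pixel records background plus DNA concentration multiplied by staining efficiency. Subtracting background and dividing gives:

R = (body mean − background) / (nucleoplasm mean − background) = concentration ratio × efficiency ratio.

R therefore tracks concentration only if DNA stains equally well in both places. Here that assumption apparently fails. The bodies are dim with DAPI, yet an anti-DNA antibody stains them intensely, and fluorescence in situ hybridization (FISH) shows germline-limited DNA collecting there. DAPI's efficiency is probably low enough to turn enrichment into apparent depletion.

No correction factor is established, and because the cause is unknown, another dye could share the bias. The measurement needs a different kind of label.

1. Co-stain with a sequence-independent antibody against double-stranded DNA and anti-Pdd1p from another host.
2. Outline bodies from Pdd1p alone.
3. Calculate R for the antibody and DAPI in identical regions, expecting values above and below 1, respectively.
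4. Confirm that DNase abolishes antibody staining, and locate a repeated eliminated element by FISH.

The evidence is qualitative, and the antibody has its own efficiency term, so report both ratios as relative staining.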